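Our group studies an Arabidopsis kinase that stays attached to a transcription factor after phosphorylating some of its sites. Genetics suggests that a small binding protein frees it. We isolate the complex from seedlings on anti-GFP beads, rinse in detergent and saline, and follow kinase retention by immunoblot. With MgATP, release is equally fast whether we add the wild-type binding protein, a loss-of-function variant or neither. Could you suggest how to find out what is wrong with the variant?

First make the assay respond to the wild-type protein. Extraction and rinsing may have stripped ADP from the stalled kinase. If the binding protein normally helps ADP leave, ATP now enters unaided, and functional and defective versions will look alike.

Resuspend the beads in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂. Preload one portion with 10 µM ADP and keep another without it. Choose the loading time at which release by ATP alone has stopped falling. With no further rinse, test wild type, variant and buffer, each with and without 100 µM ATP. These amounts are starting points, so adjust the ratio of the competing nucleotides and then use it throughout.

Follow retention for 15 minutes at 16 °C, relative to bead-bound transcription factor and time zero. If only wild type restores ATP-dependent release after loading, the variant is defective in disassembling the loaded complex.

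Evidence for this approach is narrow, and your kinase may differ. If loaded and unloaded beads behave alike, investigate missing partners, membranes or phosphatases.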